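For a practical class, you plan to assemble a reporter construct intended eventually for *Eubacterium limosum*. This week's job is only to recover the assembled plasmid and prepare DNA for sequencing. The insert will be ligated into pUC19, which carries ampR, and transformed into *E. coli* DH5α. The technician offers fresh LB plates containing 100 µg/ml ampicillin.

Use the technician's plates.

**When would ampicillin alone be a poor test of ampR?**

It can mislead in a host where selection is not established. In *E. limosum*, ampR can fail on ampicillin agar yet work across a narrow band of carbenicillin doses.

**Which detail settles this case?**

The cells being plated are DH5α, a standard cloning strain in which pUC19 reliably gives resistance to 100 µg/ml ampicillin. The insert's eventual destination has no bearing on that.

**What should you plate?**

Spread the transformation and a no-DNA control on ampicillin, incubate overnight, and pick colonies as usual.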